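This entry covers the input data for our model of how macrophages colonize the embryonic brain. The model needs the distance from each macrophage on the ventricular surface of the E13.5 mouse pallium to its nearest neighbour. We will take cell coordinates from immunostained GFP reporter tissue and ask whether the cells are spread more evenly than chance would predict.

The usual source of coordinates is slide-mounted cryosections, but these show far fewer surface macrophages than living embryos have, and some cells end up in the lumen or on the glass. Missing neighbours inflate the distances. Steps 1 to 3 together keep density and position near their living values.

1. Fix embryos whole in 4% paraformaldehyde overnight at 4°C, so that tissue is fixed before dissection.
2. Set the hemisphere in 1% agarose and cut 500 µm vibratome slices, which retain broad stretches of surface.
3. Place each slice, with its agarose, on a coverslip with 1 mm corner pillars. Gently add more 1% agarose and a second coverslip. Once it sets, remove both coverslips and immunostain within the gel. Bare floating slices develop nearly empty regions that would mimic uncolonized territory.
4. In a few slices, count native GFP cells just before staining and recount those fields afterwards, to detect loss.

Revisit the preparation if coverage starts patchy or counts drop. Otherwise, give the model confocal coordinates from these slices.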